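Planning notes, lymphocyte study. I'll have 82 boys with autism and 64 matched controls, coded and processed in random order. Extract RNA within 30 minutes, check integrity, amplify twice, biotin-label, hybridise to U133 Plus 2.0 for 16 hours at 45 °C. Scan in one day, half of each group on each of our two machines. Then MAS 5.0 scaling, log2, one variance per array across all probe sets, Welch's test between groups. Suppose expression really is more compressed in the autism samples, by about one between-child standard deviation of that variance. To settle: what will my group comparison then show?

I first want to check that the processing preserves the quantity I care about. MAS 5.0 scaling multiplies every signal on an array by one factor, which becomes an additive constant after log2 and leaves the variance untouched. Quantile normalisation would erase the difference, but I'm not using it.

Could the two scanners obscure it? Differences in background or dynamic range can alter an array's variance, but half of each group goes on each machine, so an offset adds scatter without favouring either group. With 82 and 64 boys, the standard error of the difference is about 0.167 between-child standard deviations, so a shift of one gives an expected t near 6. Even a scanner offset of two standard deviations, which would be large for machines of the same type, would only lower that to about 4.2.

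Double amplification and noisy, weakly expressed probe sets also contribute to each variance. However, prompt extraction, integrity checks and random order give me no reason to expect a group bias. If my standard deviation refers to measured variances, this noise is already counted. If it is purely biological, technical scatter would need to be nearly three times as large to bring t down to 2, which seems unlikely with good RNA.

So I expect a clearly lower mean variance in the autism group, with Welch's t around 6 in magnitude and p far below 0.001. Individual boys will still overlap substantially, but the planned comparison should detect the compression.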